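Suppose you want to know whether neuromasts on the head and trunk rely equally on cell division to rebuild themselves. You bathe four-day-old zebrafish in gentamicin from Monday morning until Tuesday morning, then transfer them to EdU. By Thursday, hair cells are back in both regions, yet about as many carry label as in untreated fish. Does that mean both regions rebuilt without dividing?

You can't conclude that. EdU marks only DNA made while it is present, and the precursors probably replicated theirs before Tuesday's transfer, responding to the first deaths. Repeat with 500 µM EdU and 200 µM gentamicin together for 24 hours, followed by 48 hours in plain medium. Count labeled hair cells against siblings given the same pulse without drug. This explanation is inferred from known timing, with little direct evidence, so keep one dish on the old schedule as a check. But by default, the EdU goes in on Monday.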